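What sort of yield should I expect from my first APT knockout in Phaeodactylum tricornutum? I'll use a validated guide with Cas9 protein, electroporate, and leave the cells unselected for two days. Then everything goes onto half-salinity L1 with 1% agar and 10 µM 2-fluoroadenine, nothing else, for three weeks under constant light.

Best answer: People often worry that leftover APT protein will kill new knockouts, but your two-day rest is a reasonable allowance for that.

I'd look instead at the assumption that a resistant cell needs only basal medium plus the selective agent. Resistance on paper doesn't guarantee efficient colony formation straight after editing, and tests on the parent can't reveal the shortfall.

With your plates, expect fewer knockouts than the electroporation could supply. I can't give a number, but you might mistake a sparse plate for poor delivery.

Add 5 µg/ml adenine alongside the 10 µM 2-fluoroadenine. It substantially increases knockout recovery, and unedited cells are still selected against. That sounds backwards, given that adenine is toxic to wild type and knockouts lack the salvage enzyme, and it remains unexplained. There's little evidence on how large your gain will be, so plate equal halves with and without it once, and compare genotyped knockouts. Guide-free cells should grow on neither. Reserve the supplement for selection, and keep it out of your wild-type stocks.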